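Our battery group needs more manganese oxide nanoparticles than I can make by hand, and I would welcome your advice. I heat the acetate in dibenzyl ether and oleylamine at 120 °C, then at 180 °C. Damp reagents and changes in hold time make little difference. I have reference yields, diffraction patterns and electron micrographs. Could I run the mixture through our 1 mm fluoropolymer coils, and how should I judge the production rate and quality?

I would start with a boiling water carrier, because oxide forming in a lone organic stream is liable to choke those coils. The approach is established only for ceria, but your high-boiling, water-immiscible medium and forgiving chemistry make it reasonable to try.

1. Combine precursor at 2 mL/min and water at 1.5 mL/min in a cold T-junction.
2. Allow 3 m of tubing for each temperature stage and another 3 m for cooling.
3. Anchor the outlet in a vented collector, shielded inside a fume hood. Fit no back-pressure regulator. This choice matters most, since steam is thought to clear the channel by driving the liquid reaction droplets ahead of it.
4. Measure passage time with a tracer, as boiling defeats the usual calculation from volume and flow. Extend the heated section if yield is poor.
5. Wash and weigh fractions collected over equal intervals, correcting for surface material by thermogravimetry. Falling recovery may signal fouling.

Then repeat your diffraction and imaging. The crystals may grow larger, and you must confirm that you still have the same manganese oxide phase.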